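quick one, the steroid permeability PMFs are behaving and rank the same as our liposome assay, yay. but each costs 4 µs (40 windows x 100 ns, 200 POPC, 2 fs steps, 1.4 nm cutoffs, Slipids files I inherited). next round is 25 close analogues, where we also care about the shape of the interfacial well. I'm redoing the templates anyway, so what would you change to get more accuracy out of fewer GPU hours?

I'd use hydrogen mass repartitioning with 4 fs steps and shrink to 128 POPC, for roughly 2.5 to 3 times the throughput. Keep the 1.4 nm Lennard-Jones cutoff and dispersion correction, since changing them can shift partitioning.

Try about 24 replica-exchange windows of 40 to 50 ns, from center to water, densest around the well. Seed different steroid orientations, since slow flipping distorts its shape, and extend until independent starts agree. AWH is a good alternative if exchange is awkward.

For close analogues, the biggest saving is running three or four full PMFs, then ranking the rest by relative alchemical calculations in water and membrane, adding interfacial windows where shape matters.

Check your Slipids version. The 2020 update improves POPC's headgroup but distorts upper sn-1 order and puts both esters at one depth (sn-1 should sit deeper). That might reshape your well, so if you have it, compare one steroid using the original.

Derive all solute charges consistently, and validate the template on two finished steroids first, aiming for agreement within about 2 kJ/mol.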